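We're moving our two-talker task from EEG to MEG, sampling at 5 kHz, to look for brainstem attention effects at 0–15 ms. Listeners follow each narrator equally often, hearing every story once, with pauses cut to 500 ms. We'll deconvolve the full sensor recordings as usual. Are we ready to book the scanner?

Not quite, because you are treating an early window as belonging to one source. Deconvolution can spread strong, late activity into such a window, along with its dependence on the task.

In EEG, even 500 ms pauses evoke attention-dependent cortical offset and onset responses, producing a slow shift across zero lag that can mimic brainstem modulation. MEG is very sensitive to auditory cortex, so I suspect the same false effect, though you need to check.

Run a pilot with each passage both attended and ignored, in counterbalanced order, since equal time per narrator doesn't equate stories. Before deconvolving, zero the sensor data wherever either talker is silent beyond 490 ms, using one mask for both responses. Plot long negative lags with and without it. Slow separation before zero indicates contamination, and should be gone before you compare early peaks.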